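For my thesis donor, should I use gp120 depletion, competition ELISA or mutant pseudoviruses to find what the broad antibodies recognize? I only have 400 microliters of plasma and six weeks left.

Use mutant pseudoviruses, provided your neutralization assay is running and you can get the plasmids within two weeks. They test what drives neutralization, whereas competition ELISA also detects non-neutralizing antibodies and gp120 depletion uses more plasma while missing trimer-specific ones.

1. This week, request existing mutants in two backbones your donor neutralizes well, ideally with ID50s above 200. Start with N160K for the apex, N332A for the V3 glycan site and N279A or another validated CD4 binding site mutant. Add an HIV-2 MPER chimera and a double knockout of N332 and a neighboring glycan if available, and fingerprint any existing panel data to set priorities.

2. In weeks two and three, grow and titer the stocks and check them with reference antibodies before using any plasma. Heat-inactivate the plasma at 56°C for 30 to 60 minutes and aliquot it.

3. In week four, run duplicate threefold dilutions from 1:50, with wild type alongside and an MLV control. At about 10 microliters per virus, this takes roughly 100 to 120 microliters.

4. Use the last two weeks to repeat hits and test a second mutation at the same site. A threefold ID50 drop in both backbones supports a call.

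Keep 150 microliters in reserve. If nothing shifts or the plasmids don't arrive, use it for gp120 depletion followed by neutralization, comparing wild-type protein, D368R and blank beads. N332-dependent activity can survive depletion, though how often is uncertain, so check that site with the knockouts or leave it open. A negative mutant screen doesn't exclude a site, because overlapping specificities can mask each other.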